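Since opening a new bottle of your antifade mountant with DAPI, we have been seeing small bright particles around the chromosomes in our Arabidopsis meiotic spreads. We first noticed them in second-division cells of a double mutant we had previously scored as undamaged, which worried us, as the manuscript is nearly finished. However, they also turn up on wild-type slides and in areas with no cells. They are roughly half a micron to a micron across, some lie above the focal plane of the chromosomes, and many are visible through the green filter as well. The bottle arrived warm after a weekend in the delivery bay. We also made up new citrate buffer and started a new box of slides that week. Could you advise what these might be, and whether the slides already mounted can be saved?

These are almost certainly contaminants, so your mutant scoring should stand. Chromosome fragments would not appear in cell-free areas, float above the spread or normally show in green.

- The likeliest source is precipitate in the warmed mountant. Set that bottle aside and send us the lot number and delivery details to request a replacement.
- The citrate buffer may carry precipitate or microbes, the latter looking like uniform rods or dots. Remake it, pass it through a 0.2 micron filter and use fresh enzyme mix.
- The slides may be dusty, which washing in ethanol should cure.

To tell which, examine the new mountant on a cleaned slide from an old box. Then use a trusted mountant on an unwashed new slide, and on a dried drop of buffer on a clean slide.

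Most mounted slides should be recoverable. Photograph key cells and note their coordinates, remove any sealant, and soak the coverslips off in 2x SSC or PBS without sliding them. Wash three times for five minutes with 0.1% Tween 20, rinse, dehydrate through 70, 90 and 100% ethanol, air-dry and remount in good mountant. Try an expendable slide first. If particles persist, make fresh spreads from your fixed buds, and rescore a few second-division cells beside wild type for reassurance.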